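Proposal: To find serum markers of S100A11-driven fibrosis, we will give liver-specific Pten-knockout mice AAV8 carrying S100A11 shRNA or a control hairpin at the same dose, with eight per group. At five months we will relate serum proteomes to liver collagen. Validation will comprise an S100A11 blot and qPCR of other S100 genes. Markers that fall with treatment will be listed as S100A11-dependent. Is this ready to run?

Review: A response to the vector could alter serum proteins, but the dose-matched control covers that. My concern is that the conclusion depends on other proteins staying put for months, while only their messages are measured. Protein abundance also reflects translation and turnover, so a relative can decline silently, and its effects are then credited to the target.

Here the relative to watch is S100A10. Silencing it alone reduces diet-induced fibrosis, so its loss could exaggerate the fall in collagen and put markers on your list that really follow S100A10.

Sustained S100A11 knockdown can partly deplete S100A10 protein in Pten-deficient liver, by an unknown mechanism, and both qPCR and short culture tests can miss it. The evidence comes from one model and other labs' results are mixed, so please test it in your animals.

Measure both proteins with paralog-specific antibodies, and both mRNAs, in the same treated and control livers. Do this in a one-month pilot of seven or eight mice per group, and again at five months. If S100A10 falls, add an S100A10-only knockdown with similar depletion and profile its serum too. Score its steatosis as well, because labs disagree on whether S100A10 loss raises or lowers liver fat. Do not subtract one profile from the other, as the effects need not add. Until S100A10 is shown to be preserved or has been restored, describe the markers as responsive to the knockdown treatment.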